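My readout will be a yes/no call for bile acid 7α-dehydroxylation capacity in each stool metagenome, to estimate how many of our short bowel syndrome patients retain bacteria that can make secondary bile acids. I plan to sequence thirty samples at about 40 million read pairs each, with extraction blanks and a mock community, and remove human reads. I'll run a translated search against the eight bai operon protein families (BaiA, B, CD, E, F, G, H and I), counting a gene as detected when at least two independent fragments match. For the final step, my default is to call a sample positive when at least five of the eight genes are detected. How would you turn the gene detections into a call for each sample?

A translated hit tells me that a short fragment resembles a Bai protein, which is some distance from showing that its owner dehydroxylates bile acids. Blanks cover contamination, and requiring two fragments limits stray matches, but neither excludes real genes from related families.

Those relatives are plentiful. BaiA is a short-chain dehydrogenase, BaiB a CoA ligase, BaiF a CoA transferase, BaiG a transporter, and BaiCD and BaiH are flavin oxidoreductases. That makes six possible detections from widespread families, pooled across unrelated organisms. Short bowel stool is often rich in enterobacteria and lactobacilli, which carry such proteins, so I could reach five of eight with no pathway present. Deeper sequencing would make that easier, and a mock community would expose it only if it included suitable non-producers.

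So I care more about which genes match than how many. BaiE, the 7α-dehydratase, performs the defining step and is more diagnostic. BaiI is a poor anchor because producers can lack it. Even BaiE has structural relatives, so I want its matches to be specific and corroborated.

Could I then miss a real carrier? At 0.01% of 40 million pairs, it contributes 4,000 pairs. With a genome near 4 Mb, a 500-base baiE gets roughly half a fragment, rising to about five at 0.1%. Human reads reduce that further, so scarce producers could easily be missed.

I would replace the five-of-eight rule, calling a sample positive only when baiE, baiCD and baiH each have two independent fragments that match verified Bai proteins clearly better than non-Bai relatives in the same search. I would label the rest "not detected", with a detection limit based on each sample's nonhuman depth. The resulting proportion estimates detectable genetic capacity and may undercount the patients who retain producers.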